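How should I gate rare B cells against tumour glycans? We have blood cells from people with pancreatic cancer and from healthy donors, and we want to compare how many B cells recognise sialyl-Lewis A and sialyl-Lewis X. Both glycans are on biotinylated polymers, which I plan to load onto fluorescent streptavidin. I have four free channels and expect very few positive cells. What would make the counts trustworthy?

Most people would start by labelling each glycan in two colours, dumping monocytes and adding a streptavidin decoy. Those controls catch the wrong cell types and cells that bind the label. However, both your glycans carry α2,3-linked sialic acid, and a B cell holding that through a Siglec receptor would pass all three.

Block the receptor before adding probes. With group B Streptococcus capsules, which share that linkage, the choice is unlabelled anti-Siglec-9 at 10 µg/mL. Try it after surface staining for 15–20 minutes on ice without washing, although the timing is unsettled. Give each glycan its own colour pair and count only cells positive for that pair and negative for the other two colours. Report cells binding both glycans separately, as some may have truly cross-reactive antibodies.

Evidence is slim even for the bacterial capsules, so test blockers afresh with your glycans. Divide a sample among no blocker, anti-Siglec-9 and antibodies to other candidate Siglecs. Choose the one that shrinks the shared population while sparing cells that bind just one glycan.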